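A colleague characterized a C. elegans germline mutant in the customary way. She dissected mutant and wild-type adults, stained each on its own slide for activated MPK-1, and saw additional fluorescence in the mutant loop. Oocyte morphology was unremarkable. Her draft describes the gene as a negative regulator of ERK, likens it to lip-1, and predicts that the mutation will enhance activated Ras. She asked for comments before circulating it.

Cross the mutation into weak mpk-1 and activated let-60 backgrounds before assigning a direction. Measure oocytes in wild type, singles and doubles at both 20 and 25 °C. Removing an inhibitor should correct the large mpk-1 oocytes and worsen the small let-60 ones. Removing a positive factor should do the reverse.

The images cannot substitute for these crosses. Loss of rskn-1 produces loop fluorescence too, although it enhances weak mpk-1 and suppresses activated Ras. That precedent rests on one allele and indicates direction only, but it makes suppression worth considering, especially for an ERK substrate. The Ras phenotype is associated with signal arising too soon, in early pachytene.

Next, repeat the stain with each genotype prelabeled by a different marker antibody, pooled on one slide and exposed for wild type. Score early pachytene, midpachytene, loop and proximal oocytes individually. Check HTP-1 phosphorylation, and look for pachytene nuclei beyond the loop, which would fit reduced signaling.

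Finally, drop the lip-1 comparison. Whether its loss raises or lowers germline signaling is contested, even for the same allele.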